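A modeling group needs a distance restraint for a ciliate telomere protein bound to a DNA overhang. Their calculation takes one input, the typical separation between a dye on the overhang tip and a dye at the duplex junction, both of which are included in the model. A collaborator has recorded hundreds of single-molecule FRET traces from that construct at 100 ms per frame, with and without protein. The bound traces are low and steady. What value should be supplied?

These data arise from a competition between two fates of an excited donor. It can decay on its own at rate k, or pass its energy to the acceptor at rate k(R0/r)^6, where r is their separation and R0 is the Förster radius. Dividing the transfer rate by the sum of both rates gives E = 1/[1 + (r/R0)^6]. Each trace thus follows one distance and says little about any other.

That becomes a problem when low FRET is taken to mean that an overhang never loops. The tip could approach the duplex away from the acceptor, and testing this requires comparing acceptors at the junction and about four and eight base pairs inside. The modelers, however, need only the separation of the two dyes already present. Additional positions would measure distances they have not asked for, so the ordinary analysis is right.

1. Select molecules with one active donor and one active acceptor, and discard frames after either bleaches.

2. Subtract background, and correct the acceptor signal for donor leakage and direct excitation.

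3. Calculate E = IA/(IA + γID), where IA and ID are the corrected acceptor and donor intensities, and γ accounts for their different quantum yields and detection efficiencies.

4. Compare with bare DNA to identify the bound population, and confirm in individual traces that it occupies one level.

5. Fit that population's peak and rearrange the efficiency equation to r = R0(1/E − 1)^(1/6). For illustration, E = 0.25 with R0 = 5.4 nm gives about 6.5 nm.

6. Carry the uncertainties in E and R0 into the restraint. Dye orientation and surroundings affect R0, so allow generous bounds and check fluorescence anisotropy for signs that the protein restricts either dye.

Supply the result as an approximate separation between the labeled sites, noting that any motion faster than 100 ms is averaged into it.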